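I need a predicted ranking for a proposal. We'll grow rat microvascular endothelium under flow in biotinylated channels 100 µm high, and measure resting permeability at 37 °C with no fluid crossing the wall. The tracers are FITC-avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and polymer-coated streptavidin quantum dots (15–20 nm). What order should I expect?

Your series changes material as well as size. Objects with different surfaces may cross a living barrier by different means, and a filter can only sort the ones that go through it.

The junctions are your filter, and they do sort the two proteins. The dots appear to pass through cell bodies instead, possibly because of their amphiphilic coat. Putting them last would underestimate them more than tenfold.

Rank by size only within a route. The dots' position can't be deduced, but in this system it is first: expect about four times avidin's value, with the large protein at about a third of avidin's. Propose to overlay deposits on cell outlines and nuclei, ending with 10 nM platelet-activating factor to reveal where the proteins leak. Write "apparent permeability" for the dots until a biotin-free control or cell removal shows that they have reached the substrate.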